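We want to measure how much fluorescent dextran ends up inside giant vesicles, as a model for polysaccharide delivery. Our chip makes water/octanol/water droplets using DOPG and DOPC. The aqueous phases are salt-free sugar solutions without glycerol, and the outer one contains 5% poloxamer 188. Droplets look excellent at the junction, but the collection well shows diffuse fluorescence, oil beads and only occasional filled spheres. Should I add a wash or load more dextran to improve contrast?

Run a small batch with 0.1% w/v poloxamer outside and 0.02% inside, next to your existing recipe. Include a membrane dye of a different colour and count intact, dextran-filled vesicles from equal collection volumes.

Your well suggests that vesicles are splitting open as their octanol detaches, which 5% poloxamer can cause in the absence of glycerol. Washing would only remove spilled cargo, and extra dextran would spill as well. The paired check matters because other groups get anything from near-total failure to dependable vesicles at 5%, with no known explanation.

If survival improves but oil remains stuck to the membranes, give droplets about 30 seconds at 1 mm/s in a channel whose height is their diameter divided by 1.2. More lipid or negative charge can also help, so try 25 mg/mL with two parts DOPG to one part DOPC. Your fallback is a one-minute spin at 2,000 × g. These values rest on one setup, so inspect each batch, then measure loading in cap-free vesicles against dextran standards.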